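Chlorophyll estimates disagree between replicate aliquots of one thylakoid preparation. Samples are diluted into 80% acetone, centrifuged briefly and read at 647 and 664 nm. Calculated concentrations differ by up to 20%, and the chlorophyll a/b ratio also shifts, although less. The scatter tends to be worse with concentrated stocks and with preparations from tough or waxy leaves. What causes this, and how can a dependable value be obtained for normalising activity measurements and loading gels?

The likeliest cause is uneven sampling. Thylakoids settle and clump, and small volumes of viscous stock pipette badly, which changes the total without changing the a/b ratio. Your shifting ratio suggests a smaller contribution from incomplete extraction or from haze due to wax and debris, which inflates chlorophyll b disproportionately.

To distinguish these, inspect the pellets and read at 750 nm. A green pellet means incomplete extraction, and an A750 above about 0.01 means haze. White pellets and clear extracts that still disagree point to sampling.

Filter the preparation through fine nylon mesh, disperse it with a soft brush or loose glass homogeniser, and dilute to roughly 1 mg chlorophyll/mL. Mix immediately before each withdrawal and take 25 µL with a wide-bore tip. Add it to 975 µL of water, then add 4 mL of pure acetone while vortexing, since dispersing the membranes first stops them forming lumps that trap pigment. Leave capped in the dark for five minutes, then spin a portion at 12,000 g or more for five minutes. Read in a stoppered glass or quartz cuvette, keeping A664 between about 0.2 and 0.8.

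Subtract A750 from both readings and use the Porra equations. Total chlorophyll in µg/mL is 17.76 × A647 + 7.34 × A664, multiplied here by 200 for the dilution. Strictly, these apply at 646.6 and 663.6 nm in acetone buffered to pH 7.8, so replace the water with dilute phosphate buffer if you can, which also limits pheophytin formation. Three separate extractions should agree within about 5%.

If pellets stay green, re-extract, pool and correct for the volume, or switch to methanol or DMF with the matching equations. For persistent haze, wash the thylakoids again or use a PTFE syringe filter.

Take your assay and gel aliquots from that same diluted, well-mixed stock, and confirm gel loading with a total protein stain.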